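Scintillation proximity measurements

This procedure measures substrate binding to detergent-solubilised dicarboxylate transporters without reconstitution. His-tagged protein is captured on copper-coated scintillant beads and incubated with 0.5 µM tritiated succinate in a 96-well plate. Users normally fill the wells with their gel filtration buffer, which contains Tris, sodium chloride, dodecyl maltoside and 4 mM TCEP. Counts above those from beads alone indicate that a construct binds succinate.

1. Exchange the protein into reductant-free buffer. TCEP carries three carboxylates and, although larger than succinate, may block binding at millimolar levels, making good constructs look inactive.
2. If reduction is essential, start at 0.5 mM TCEP or less, or use β-mercaptoethanol if the beads tolerate it. This guidance derives from one transporter, so verify it.
3. Titrate every additive with multiple acidic groups against additive-free and protein-free wells at matched pH and salt. Regard each as inhibitory until specific counts prove unchanged, because a vast excess makes weak binding matter.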